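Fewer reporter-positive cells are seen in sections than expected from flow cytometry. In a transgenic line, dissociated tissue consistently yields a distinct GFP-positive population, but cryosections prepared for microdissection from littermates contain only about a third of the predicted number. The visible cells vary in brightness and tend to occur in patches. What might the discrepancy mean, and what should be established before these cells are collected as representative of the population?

The likeliest explanation is that section preparation is hiding positive cells. Soluble GFP often fluoresces weakly in plain fresh-frozen, dehydrated sections, probably partly through leakage, leaving only the brightest cells visible. Uneven thawing or drying can make that loss patchy.

Alternatively, the patches may reflect real regional expression or variegated transgene silencing, which can differ between littermates. Flow may also overestimate the frequency if positive cells survive dissociation better than their neighbours.

First, compare adjacent sections, one prepared for microdissection and one fixed immediately in 4% paraformaldehyde for ten minutes and stained for GFP. Include tissue fixed before freezing as a leakage-free reference, plus a wild-type control, and count positives per nucleus at several levels. Recovery of the missing cells indicates a detection problem. Then add an independent cell-type marker, since patches of marker-positive cells lacking GFP suggest variegation. If GFP and the marker agree but counts remain low, suspect dissociation bias and compare both methods within one animal.

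If detection is the problem, try perfusing the next animal with PBS, then 20% sucrose, and soaking the tissue overnight in cold 30% sucrose before freezing. In mouse brain, this keeps bright eGFP cells visible through dehydration without the RNA losses of fixation. Dim cells and other tissues may not respond, so recount on a fully dried slide and check RNA integrity.

Before collecting, establish that visible cells match the wider population in identity and distribution. Comparing marker transcripts in sorted bright and dim cells will help show whether brightness selects a subtype. If it does, guide capture with a rapid immunostain, use sorting instead, or describe the sample as the GFP-bright subset.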